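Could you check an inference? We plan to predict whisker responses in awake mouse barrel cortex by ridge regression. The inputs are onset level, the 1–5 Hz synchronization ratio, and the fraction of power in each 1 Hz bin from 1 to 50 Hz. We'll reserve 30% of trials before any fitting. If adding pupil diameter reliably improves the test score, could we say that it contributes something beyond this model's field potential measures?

Overfitting is the obvious objection to adding a predictor, but your reserved trials give no systematic reward for fitting noise.

What caught my eye was an index designed under anesthesia being used in waking. When such an index is a model's only view of a signal, whatever it omits is lost, and a newcomer can get credit for restoring it. On its own, the 1–5 Hz ratio understates predictability in awake barrel cortex, probably by blurring differences at higher frequencies.

That requires the rest of the spectrum to be withheld, and you supply it. The ratio for any wider band is simply a sum of your bins, which the regression can already form.

So yes, you could draw that conclusion. Keep the inputs as they are, and compare the two models on the same test trials.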